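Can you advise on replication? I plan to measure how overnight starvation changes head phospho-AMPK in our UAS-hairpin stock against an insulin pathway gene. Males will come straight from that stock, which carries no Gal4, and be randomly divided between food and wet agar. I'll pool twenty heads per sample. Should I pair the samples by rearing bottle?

A hairpin and this readout do make me pause. When only one group bears a reagent's general burden, that burden gets mistaken for its specific action. Neuronally driven hairpins, even targetless ones, can raise head phospho-AMPK two- to threefold, probably through the RNAi machinery, so knockdowns need driven non-targeting controls.

That requires the hairpin to be driven, however, and you have no driver. Your groups also carry the identical insertion, so even leaky expression is not a genetic difference between them. Fed siblings are the right baseline.

Yes, pair by bottle. Split each independently reared bottle between treatments, freeze both groups at the same hour, and run each pair on one gel. Analyze the log ratios of starved to fed signal, counting bottles as your replicates.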